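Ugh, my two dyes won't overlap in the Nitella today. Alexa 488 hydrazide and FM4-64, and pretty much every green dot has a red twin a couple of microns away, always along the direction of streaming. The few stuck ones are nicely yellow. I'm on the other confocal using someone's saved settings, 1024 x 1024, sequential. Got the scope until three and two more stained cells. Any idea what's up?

It's almost certainly the sequential setting switching between frames. The scope takes the whole green image and then the whole red one, and your vesicles move in between. That's why the twins line up with the streaming and the stuck ones are yellow. An optical misalignment would shift those too.

Change the switching from frame to line ("between lines" on a Leica, or switch track every "line" on a Zeiss). That cuts the delay to a few milliseconds at most, so even at 50 µm per second the offset is only about 0.1 µm. If the option is greyed out, the two tracks probably use different dichroics, pinholes or detection settings, so make the hardware match. Then crop to something like 512 by 256, keeping the pixel size, and turn off frame averaging, which smears moving spots.

If line switching won't cooperate, scan simultaneously. The 488 line excites both dyes, so collect roughly 500 to 550 nm for Alexa and 600 to 650 nm for FM4-64, stopping short of most chlorophyll emission. The catch is that bright Alexa can bleed into the red channel. Image an Alexa-only cell at identical settings before quantifying, even if that has to be another day.

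Test this on the cell that's already mounted, and save the two fresh ones until the twins have merged. You should know within a frame or two. If you want a separate check, look across the neutral line, where the offset should reverse along with the streaming. For the real images, take short time series, since spots that stay yellow while travelling together are your best evidence that both dyes share a compartment. Note the time since staining too, as the waiting cells are still trafficking dye.

Leave today's earlier images out of any colocalisation analysis, and save the corrected settings under your own name before you hand over at three.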